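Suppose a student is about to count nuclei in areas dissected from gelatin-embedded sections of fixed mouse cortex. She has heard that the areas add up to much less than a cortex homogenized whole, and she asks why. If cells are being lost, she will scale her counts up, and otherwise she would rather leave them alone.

Nobody has established why. The gap, roughly a quarter to a third, appears even without washes. Cutting may lose tissue, or the whole cortex may include white matter and bordering tissue that the areas exclude, in which case scaling would inflate her numbers. So she should count each mouse's opposite cortex intact, with matching boundaries. In a few pairs, she adds the sectioned side's white matter and trimmings within those boundaries. If that closes the gap, she restores only missed gray matter. If a consistent deficit survives, she tries scaling by each animal's ratio of intact to matched sectioned cells.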